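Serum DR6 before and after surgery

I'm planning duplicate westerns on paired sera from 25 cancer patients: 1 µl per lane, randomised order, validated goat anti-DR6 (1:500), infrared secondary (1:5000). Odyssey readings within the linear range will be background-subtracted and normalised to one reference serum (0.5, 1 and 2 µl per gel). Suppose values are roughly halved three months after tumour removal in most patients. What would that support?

A soluble DR6 molecule leaves the circulation, sits among active proteases while blood clots, and then waits in a freezer. The preoperative molecule waits about three months longer if pairs are run together. Any storage loss would therefore lower the earlier value and shrink the observed fall. Producing a false halving would require consistently harsher treatment of postoperative sera, which nothing here suggests.

After thawing, the molecule is denatured, electrophoresed alongside abundant serum proteins, transferred and stained. Its recovery will vary between gels and days, but DR6 in the reference serum experiences the same conditions, so normalisation removes most of that variation. The three reference volumes check proportionality in a serum background across the relevant range. Remaining lane error, roughly 10 to 20 percent, has no preferred direction under randomised loading and is far too small to generate a twofold fall in most of 25 pairs.

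The result would support a real decline of about half in circulating DR6 three months after surgery. That is consistent with the tumour releasing DR6 or stimulating its release elsewhere, and justifies evaluating it as a marker of tumour burden. It would not by itself identify the source or separate tumour removal from accompanying treatment and recovery.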